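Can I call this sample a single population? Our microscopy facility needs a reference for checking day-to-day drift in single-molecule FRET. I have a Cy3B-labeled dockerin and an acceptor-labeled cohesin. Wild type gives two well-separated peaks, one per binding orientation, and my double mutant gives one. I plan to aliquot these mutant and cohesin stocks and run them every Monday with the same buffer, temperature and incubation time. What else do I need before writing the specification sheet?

Best answer: You need only the usual histogram analysis. Select bursts containing both an active donor and an active acceptor, and fit the wild-type data to locate the two peaks. Fit the mutant with those positions and widths as guides, then divide each area by the total. Quote an upper limit for the missing population, since a small one could hide in the noise.

A vanished peak does deserve suspicion when someone validates a mutant by FRET and then uses it without dyes. A fluorophore, even on a terminus, can weaken just one orientation and make a mild mutation look like a knockout, although labeled wild type still shows both peaks. That person needs to compare labeled and unlabeled mutant by an independent method, such as single-molecule pulling.

Your Monday samples, however, come from the very stocks you measured and will run under matching conditions. Whatever the dyes contribute is part of your reference. Write "one detectable population," list the dyes, attachment sites and conditions, and go ahead with the aliquots.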